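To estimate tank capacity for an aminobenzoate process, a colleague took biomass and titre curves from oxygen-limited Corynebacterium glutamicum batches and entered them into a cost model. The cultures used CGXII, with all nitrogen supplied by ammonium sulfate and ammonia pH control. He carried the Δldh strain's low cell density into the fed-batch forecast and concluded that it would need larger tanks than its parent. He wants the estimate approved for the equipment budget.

The estimate should wait, because it treats growth without urea as a fixed strain property. Low acid output reduces ammonia dosing, and urea can restore roughly halved Δldh growth to near parental levels. Evidence is limited, so he should verify this by replicating both strains with and without 5 g/L filter-sterilised urea at matched oxygen supply.

He should shortlist on titre divided by dry biomass, checking absolute titre, then size tanks from fed-batch runs of both strains in the corrected medium. The mutant may prove cheaper, although multiplying its screening ratio by parental biomass would probably overstate output.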